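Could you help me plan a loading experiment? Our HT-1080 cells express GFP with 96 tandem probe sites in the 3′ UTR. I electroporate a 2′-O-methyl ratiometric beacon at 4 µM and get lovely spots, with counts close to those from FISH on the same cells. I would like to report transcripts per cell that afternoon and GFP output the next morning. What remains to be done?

The usual approach is to load generously and accept agreement with FISH as validation. However, these beacons can raise their target's mRNA and protein, and both methods would count the same enlarged pool. In susceptible lines, doses of roughly 1.6 µM upward can inflate next-day expression, so your 4 µM is suspect.

Titrate from 0.05 to 5 µM in the electroporation mixture. Fix at 5 hours, run single-molecule FISH against the GFP coding region, and match spots detected independently in three dimensions. Calculate matched/FISH spots, which exposes missed transcripts, and matched/beacon spots. Two-color FISH on the same transcript sets the ceiling, typically around three quarters.

Then run the decisive control. At each dose, measure mRNA by quantitative RT-PCR and GFP by flow cytometry against cells electroporated without probe, both at 24 hours and at your readout times.

Adopt the lowest dose on the detection plateau that changes neither measurement, probably 0.4-0.8 µM. Count between 30 minutes and 5 hours after loading, because by the next day you may miss about half the transcripts.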